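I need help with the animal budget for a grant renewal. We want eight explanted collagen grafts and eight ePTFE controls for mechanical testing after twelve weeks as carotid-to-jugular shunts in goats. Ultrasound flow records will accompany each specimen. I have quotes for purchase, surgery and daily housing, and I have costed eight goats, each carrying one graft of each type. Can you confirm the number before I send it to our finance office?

Budget for sixteen goats with one graft each, plus a reserve for graft failure and routine losses. Your figure assumes that every goat reaches twelve weeks. With shunts on both sides, either material can narrow its jugular outflow, and together they can cause brain edema by about week four. Each such loss costs an animal and both specimens.

Randomize material and side, and spare the opposite jugular. This should preserve drainage, although it is unproven and will not protect the grafted vein.

If pairing is essential, enroll n/(1 − p). Eight completed pairs at a provisional loss fraction of one third requires twelve goats. Agree on neurological humane endpoints, and schedule a small opening cohort lasting beyond four weeks.

Either way, cost weekly imaging of both veins, prompt veterinary review for bilateral narrowing, venous histology, and brain examination after early deaths. Report patency for all implants, including those that yield no specimen.

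Experience elsewhere is mixed, so check the loss allowance against your first cohort before buying the remainder.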